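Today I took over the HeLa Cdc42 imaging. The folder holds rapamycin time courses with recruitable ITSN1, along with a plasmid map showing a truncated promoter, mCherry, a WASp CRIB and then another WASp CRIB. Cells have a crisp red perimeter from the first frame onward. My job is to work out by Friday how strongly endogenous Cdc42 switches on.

Those two CRIBs have nothing between them, and the perimeter precedes rapamycin. That layout can reach the membrane unstimulated even from a weak promoter, so I can't equate the rim with activity. The precedent is just one qualitatively assessed construct, so I'll compare resting cells against free mCherry. I'll also try CRIB–mCherry–CRIB and dimericTomato carrying one CRIB. Both should partly clear the rim and move more than a single-domain control. Using whichever starts mostly cytosolic, I'll redo the stimulation and report background-subtracted cytosolic loss, 100 × (1 − after/before).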